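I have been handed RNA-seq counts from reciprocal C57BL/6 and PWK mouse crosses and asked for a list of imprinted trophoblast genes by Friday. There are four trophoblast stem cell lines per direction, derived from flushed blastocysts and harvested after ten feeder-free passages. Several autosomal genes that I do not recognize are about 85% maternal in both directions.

The usual first move is to compare allele shares between the crosses and call the genes that follow the parent. Is there any reason to hold back here?

I would hesitate with dissected placenta. Maternal cells bordering invasive trophoblast come along with that tissue, and they are so diluted in bulk decidua that subtracting a decidual reference misses their specialized genes. Even a strong maternal signal in both directions would then leave the fetal alleles unknown.

These lines, though, came from blastocysts that never implanted, and they have grown for ten passages without feeders. They never had an invasion interface, so the reads already measure trophoblast directly.

I will go ahead with the standard analysis. For each gene, I will take the PWK share when PWK is the mother, subtract its share when PWK is the father, and test the difference with lines as replicates, controlling the false discovery rate. Large, consistent biases go on Friday's list as imprinted in these cells, whichever parent they favor. No decidual correction is needed.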